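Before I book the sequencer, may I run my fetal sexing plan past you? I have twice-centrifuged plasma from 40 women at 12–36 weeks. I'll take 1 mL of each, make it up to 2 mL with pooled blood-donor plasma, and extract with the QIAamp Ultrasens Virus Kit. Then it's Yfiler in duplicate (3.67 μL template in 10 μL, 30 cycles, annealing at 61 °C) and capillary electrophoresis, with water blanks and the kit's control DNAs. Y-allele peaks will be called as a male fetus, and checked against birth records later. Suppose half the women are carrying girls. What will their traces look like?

Let's go through what touches each sample. The two spins remove cells and leave cell-free DNA, mostly maternal with a small placental share. Then we add a millilitre of pooled donor plasma. It is there to make up volume, but it brings its own DNA, and unless the pool is specifically female, some of that comes from men.

Is there enough to matter? Roughly, plasma holds a thousand or more genome equivalents per millilitre. If half the donors are male, we add around 500 Y chromosomes, compared with perhaps tens to a few hundred from a male fetus. The extraction kit recovers nucleic acid regardless of origin, so it concentrates both. With an eluate of roughly 60 μL, our 3.67 μL carries about 30 donor Y copies before losses, which is within reach of 30 cycles of Yfiler. A large pool spreads those copies across haplotypes, but common alleles add together. Fragmentation will weaken the longer amplicons while leaving the short ones detectable.

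Now we look at the controls. Water blanks and kit DNAs never meet the donor plasma, so they will behave perfectly. Duplicates share the same added DNA, so they will broadly agree too.

We should therefore expect the women carrying girls to show Y peaks, probably as partial, mixed profiles with several alleles at some loci, stronger short amplicons and the same alleles recurring across unrelated women. Most or all would be called as carrying boys, leaving agreement with birth records near 50%.

Before booking, we should replace the donor plasma with DNA-free PBS, or use the kit's standard 1 mL input without topping up. We should also take known male-pregnancy and female-pregnancy plasma through the whole extraction. Any samples already mixed with the pool need fresh aliquots.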